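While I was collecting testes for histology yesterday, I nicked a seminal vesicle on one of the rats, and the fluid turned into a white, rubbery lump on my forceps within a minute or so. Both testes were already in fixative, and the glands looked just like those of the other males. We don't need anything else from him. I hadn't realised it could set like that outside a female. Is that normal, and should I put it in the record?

Yes, that's normal. Seminal vesicle proteins are cross-linked by an enzyme from the coagulating gland, which lies right against the vesicle, so a nick easily mixes the two secretions. It's the reaction that makes the copulatory plug, and it needs nothing from the female.

Your testes were already in fixative, so the histology is unaffected. It isn't an abnormal finding, but you could add a line to the dissection notes, such as "Seminal vesicle nicked after testes collected; glands grossly normal."

Soak and scrub the forceps in enzymatic detergent before autoclaving, since heat bakes the protein on.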